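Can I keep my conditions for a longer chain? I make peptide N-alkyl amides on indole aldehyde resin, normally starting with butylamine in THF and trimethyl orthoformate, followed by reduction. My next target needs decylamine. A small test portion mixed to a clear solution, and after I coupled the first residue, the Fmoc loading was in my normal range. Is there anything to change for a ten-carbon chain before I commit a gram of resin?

You can keep your conditions. There is a similar-looking job that does need different ones, namely attaching an unprotected ω-amino acid such as 10-aminodecanoic acid. Having both an amine and a free carboxyl makes those compounds zwitterionic, and very little goes into THF or dichloromethane. They can be loaded from 3:2 acetic acid/methanol instead. In that medium, orthoformate appears to deliver only about a third of what a large excess of 3 Å molecular sieves does, with the sieves taken out ahead of the reducing agent.

Decylamine has the same number of carbons but no carboxyl group, and your clear solution shows that it is available to react. You therefore have nothing to gain in solubility by moving to acetic acid. The evidence favoring sieves is narrow, and it does not establish any benefit for a soluble amine in THF.

Your test portion has also answered the practical question. Scale up with the same concentrations, equivalents and reduction, couple the first residue, and run your usual Fmoc determination on a dried, weighed sample of the large batch.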